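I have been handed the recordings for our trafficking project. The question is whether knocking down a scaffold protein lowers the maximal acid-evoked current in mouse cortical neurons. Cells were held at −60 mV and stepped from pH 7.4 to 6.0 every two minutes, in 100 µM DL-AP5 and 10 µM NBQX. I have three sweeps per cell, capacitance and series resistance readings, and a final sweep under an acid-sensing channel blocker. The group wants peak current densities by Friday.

The DL-AP5 makes me pause briefly. Its L-isomer potentiates acid-sensing ion channel 1a (ASIC1a), as glutamate does, and that matters at about pH 6.6 to 7.2. In that range only some channels open, so greater proton sensitivity means more current, and I would want pure D-AP5.

These steps go to pH 6.0, however, and I only need the peak. I can check the headroom with I/Imax = 1/[1 + 10^(n(pH − pH50))]. With an illustrative n of 3 and half-activation near 6.7, activation is already about 99%. Moving the midpoint up by a tenth of a unit adds less than 1%. The peak is saturated, so the racemate is fine and I can do the ordinary analysis.

1. I will hide the group labels and apply our usual leak and series resistance limits. Large currents produce voltage errors, which could shrink a real difference between groups.
2. I will subtract the baseline just before each step and find the inward peak.
3. I will check that the three sweeps are reasonably stable, then average them. Using the same sweep numbers in every cell keeps any rundown comparable.
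4. I will inspect the final sweep to confirm that the channel blocker suppresses the response.
5. I will divide each mean peak by capacitance to obtain pA/pF, so that smaller cells do not masquerade as cells with sparser channels.
6. I will restore the labels and estimate the difference between knockdown and control, with a confidence interval that accounts for cells sharing a culture preparation.

The figure will show every cell, and the methods will state the test pH and bath composition. I have no reason to order another isomer or ask for new recordings, so I will start on the traces today.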